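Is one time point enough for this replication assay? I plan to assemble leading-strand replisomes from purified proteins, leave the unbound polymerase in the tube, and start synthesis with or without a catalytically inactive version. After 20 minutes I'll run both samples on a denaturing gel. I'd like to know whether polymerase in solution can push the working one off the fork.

No. In your control tube, spare active enzyme can keep extending strands after the first polymerase leaves. The inactive version blocks that extension, so it can give shorter final products without pushing anything off. Purified SV40 leading-strand forks behave this way, even though their polymerase and clamp alone last only seconds on DNA.

To see what yours do, take early and late samples from reactions with no competitor, a titration of inactive enzyme, and equal amounts of active enzyme. Include washed complexes with no free polymerase, which show where the resident stops naturally. Confirm that the mutant inhibits when supplied before assembly, and verify the preparation if it doesn't.

If strands grow normally and then level off regardless of dose, suspect that the mutant is filling vacancies. If they fall behind at once, and more so at higher doses, repeat the challenge on washed complexes. Should they get longer, examine unwinding by the helicase alone with and without mutant.

Say that the polymerase is pushed off only when the mutant brings its natural stop forward.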